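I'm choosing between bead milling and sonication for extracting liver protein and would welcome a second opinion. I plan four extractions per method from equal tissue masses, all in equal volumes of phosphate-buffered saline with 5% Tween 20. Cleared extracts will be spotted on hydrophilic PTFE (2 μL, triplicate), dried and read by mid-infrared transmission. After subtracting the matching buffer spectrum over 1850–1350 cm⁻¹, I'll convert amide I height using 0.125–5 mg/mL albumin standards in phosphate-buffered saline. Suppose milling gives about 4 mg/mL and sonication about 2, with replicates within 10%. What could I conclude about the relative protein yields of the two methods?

Infrared quantification measures the amide I band near 1650 cm⁻¹, which comes mainly from backbone carbonyls and so tracks protein mass in the dried spot. Anything else that is nonvolatile stays there too, and at 5% Tween 20 you deposit roughly 100 μg of detergent with 4–8 μg of protein.

That sounds troublesome, especially with detergent-free standards, but Tween has no amide groups. Its ester carbonyl absorbs near 1735 cm⁻¹, apart from amide I, and your matched buffer subtraction removes its contribution. Both sets of extracts also contain the same amount, so any small residual or calibration difference is shared and would not create a twofold gap.

Both readings lie within the standard range, and the difference far exceeds the 10% scatter across four extractions each. With equal tissue masses and buffer volumes, the concentration ratio is also the yield ratio. You could conclude that bead milling extracts about twice as much protein into the cleared supernatant as sonication under these conditions, making it the better choice for total yield.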